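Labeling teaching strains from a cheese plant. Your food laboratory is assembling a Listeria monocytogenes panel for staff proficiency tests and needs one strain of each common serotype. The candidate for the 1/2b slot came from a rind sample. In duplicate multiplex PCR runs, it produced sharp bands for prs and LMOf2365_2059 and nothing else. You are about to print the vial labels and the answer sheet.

Confirm the serotype before labeling, either with full O and H antisera or by clustering the core genome with references of known serotype down to the clone. Those two bands also arise in 4b ST782, which lacks LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Such strains occur in surface water, but exceptions to the key also turn up in food. Duplicate runs cannot detect them, since the PCR is reading their genes correctly. Until you have confirmation, write "PCR profile IIb, serotype unconfirmed."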